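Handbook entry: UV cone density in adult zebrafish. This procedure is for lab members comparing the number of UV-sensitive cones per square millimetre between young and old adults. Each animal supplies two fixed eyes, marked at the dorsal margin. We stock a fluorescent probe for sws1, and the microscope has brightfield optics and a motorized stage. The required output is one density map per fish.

Count cones in an unhybridized retina, and use the probe to identify them.

1. Hybridize one retina and check across regions that sws1 labels virtually all short single cones and no others, because shape must stand in for expression.
2. If it does, count short single cones in the fixed, unhybridized partner. Hybridization appears to strip away photoreceptors, which can depress densities and move peaks.
3. Divide counts by frame area and map those values, so that processing damage is not mistaken for ageing.
4. Compare both eyes regionally, since evidence for the loss is limited and its size may vary.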